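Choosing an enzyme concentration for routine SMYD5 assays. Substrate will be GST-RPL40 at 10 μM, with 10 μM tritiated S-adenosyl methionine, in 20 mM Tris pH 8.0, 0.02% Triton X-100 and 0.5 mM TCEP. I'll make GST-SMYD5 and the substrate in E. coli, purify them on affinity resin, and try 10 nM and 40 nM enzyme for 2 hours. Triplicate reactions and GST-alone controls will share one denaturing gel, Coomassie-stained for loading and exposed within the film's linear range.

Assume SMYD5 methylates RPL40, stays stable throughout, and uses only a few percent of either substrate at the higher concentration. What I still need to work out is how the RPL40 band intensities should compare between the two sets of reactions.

The film records tritiated methyl groups covalently attached to protein, so within its linear range, band intensity is proportional to the amount of methyl transferred. With both substrates in at least 250-fold excess over enzyme and barely consumed, each SMYD5 molecule works at essentially the same rate in both sets. This holds whether or not 10 μM is saturating, and since the enzyme is stable, product should accumulate steadily for the full 2 hours.

The GST-RPL40 band should therefore be about four times as intense with 40 nM enzyme as with 10 nM, after background subtraction. For example, roughly 0.4 μM methyl transferred at the higher concentration would correspond to roughly 0.1 μM at the lower. The Coomassie-stained substrate bands should look equal, and GST alone should show little or no label.

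I'll compare the triplicate means, corrected for loading. If 10 nM gives a clear band at a convenient exposure, I'll use it routinely, and otherwise I'll use 40 nM to cut the exposure time.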